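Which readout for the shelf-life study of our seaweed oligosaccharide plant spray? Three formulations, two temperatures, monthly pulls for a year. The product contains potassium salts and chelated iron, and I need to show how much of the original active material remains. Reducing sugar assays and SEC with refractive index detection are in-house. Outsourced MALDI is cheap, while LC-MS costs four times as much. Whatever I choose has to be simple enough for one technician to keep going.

I'd use SEC with refractive index detection, tracking peak area in the active size range against time zero.

- First run each formulation without the active, to check that salts and iron chelate elute clear of it. If they overlap, try a smaller-pore column or desalting with a recovery check.
- Use a salt-containing eluent, such as 0.1 M sodium nitrate, to suppress charge effects.
- Freeze time-zero aliquots at -80 °C and run one with every pull. Freeze spares from each pull too.
- Iron might oxidize sugars without shifting their SEC peak, so check time-zero and final warm samples by negative-mode LC-MS/MS for gains of 15.995 Da.

Reducing sugar readings rise with cleavage and can suffer iron interference. MALDI is poorly quantitative, and potassium adducts overlap oxidized sodium adducts, both 16 Da above the usual sodium peak. Extend LC-MS to all samples at the start, middle and end if oxidation appears, if activity depends on a particular structure or sulfation, or if SEC can't resolve the active.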